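A weak signal in a competitive vaccine assay looks like plentiful antigen, since antigen mops up the detecting antibody. But the preservative thimerosal also weakens the signal, possibly by damaging the plate's reagents, so potency can be overstated.

A negative PCR on a sheep's nasal swab can mislead too. The extract itself can inhibit amplification of mycoplasma DNA, and a tenfold dilution may reveal a carrier. In each, something delivered with the sample interferes with its measurement.

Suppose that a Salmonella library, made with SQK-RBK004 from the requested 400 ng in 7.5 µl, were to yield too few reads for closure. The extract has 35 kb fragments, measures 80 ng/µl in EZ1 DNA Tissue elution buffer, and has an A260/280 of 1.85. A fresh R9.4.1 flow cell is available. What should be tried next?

The tempting response, more sample, also raises the dose of whatever inhibits the reaction. Here 5 µl of eluate already meets the transposase, as preservative meets the plate, so adding more could deepen the failure and get good DNA discarded. A matched reference corrects the vaccine assay, but cannot supply missing reads, so follow the swabs.

More than 2 µl of EZ1 buffer reportedly inhibits rapid library preparation, perhaps because it contains sodium azide. Repeat with 2 µl of extract and 5.5 µl of water, without cleanup. This supplies 160 ng, above the roughly 125 ng that can suffice for closure. Look for at least 50× coverage.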